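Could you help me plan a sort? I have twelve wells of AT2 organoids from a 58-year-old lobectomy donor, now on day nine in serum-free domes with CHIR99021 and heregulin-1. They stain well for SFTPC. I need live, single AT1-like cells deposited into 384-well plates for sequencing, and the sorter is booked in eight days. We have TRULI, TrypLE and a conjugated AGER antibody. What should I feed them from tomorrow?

Keep feeding complete expansion medium and simply add TRULI, starting at 10 µM, every two to three days for a week. AGER will appear with CHIR99021 and growth factors present. Removing them, as usual recipes do, can leave adult organoids shrunken, vacuolated and difficult to dissociate alive. Even so, budget thirty minutes for TrypLE at 37°C, pipetting and looking every four minutes until most cells are single. Expect AT2 cells alongside mostly transitional AT1-like cells. The viability gain is unquantified, so check live yield and surface AGER staining on a spare well.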